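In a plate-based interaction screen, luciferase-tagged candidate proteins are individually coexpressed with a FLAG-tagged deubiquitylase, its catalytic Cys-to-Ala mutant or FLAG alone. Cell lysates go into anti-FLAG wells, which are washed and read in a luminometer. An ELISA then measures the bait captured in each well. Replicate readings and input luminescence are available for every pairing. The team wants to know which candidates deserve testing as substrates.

Start with what produces light. After correction for candidate input, a well gives approximately Y = T + Bf. Here T is the tag-only background, B is captured bait, and f is proportional to the candidate retained per unit of bait.

Next, split f into two factors. Let a be the fraction of enzyme available to bind, and r the retention of candidate by available enzyme. Then Y = T + Bar.

Subtracting background and dividing by bait gives the ratio between mutant (m) and wild type (w):

R = [(Ym − T)/Bm] / [(Yw − T)/Bw] = (am/aw) × (rm/rw).

The usual argument considers only the second factor: without cleavage, substrate stays longer, so R should exceed one. But lysate also contains free ubiquitin, which an alanine mutant can hold. If that excludes substrate, am approaches zero and R can collapse despite better retention. A substrate can therefore lie on either side of one.

By contrast, Yw − T contains no mutant term. Wild type versus tag is thus a discovery test that survives failure of the trap. This leads to the procedure:

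1. Divide each reading by its input luminescence.
2. Across replicates, test wild type against FLAG and mutant against FLAG. Start with a twofold cutoff and a 5% false discovery rate.
3. Advance candidates passing either test. This is the decisive step.
4. Use log2 R only to describe them. If mutant signal is at background, record "wild type only" and keep the candidate without taking a logarithm.
5. Blot scaled-up captures for ubiquitin, retaining 8–17 kDa. Strong mutant-specific mono- or di-ubiquitin suggests low am, so test wild-type-only candidates first. A high-molecular-weight smear is compatible with trapping.
6. Confirm binding between endogenous proteins. Then incubate purified, ubiquitylated candidate with recombinant enzyme or tag alone and blot for ubiquitin.

The availability explanation is inferred from limited evidence, and other deubiquitylase mutants trap well. Since wild type can miss fleeting partners, both baits belong on the plate.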